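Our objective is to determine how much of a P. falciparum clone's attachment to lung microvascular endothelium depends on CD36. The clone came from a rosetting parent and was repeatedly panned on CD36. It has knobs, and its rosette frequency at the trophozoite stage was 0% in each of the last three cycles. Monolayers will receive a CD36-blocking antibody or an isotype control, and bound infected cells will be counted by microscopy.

The usual first choice is a one-hour incubation with trophozoites followed by standard washing, and it is the right choice here. That assay can mislead when mature infected cells gather uninfected cells around them, probably hiding their surface, and aggregate with each other once purified. Such cultures are candidates for overnight coculture from unpurified rings, with unbound cells falling from an inverted slide. Reports on that alternative are mixed, so anyone adopting it should compare both starts first. This clone forms no rosettes, whatever its parent did, so we will use the short assay.

Antibody and isotype wells will receive the same trophozoite suspension and identical washes. Known binding and nonbinding lines will verify assay performance. After fixation and Giemsa staining, a blinded reader will count at least ten fields chosen in advance and divide total infected cells by total area in mm².

Percent inhibition will be calculated as 100 × (1 − density with antibody ÷ density with isotype). We will report its mean and confidence interval across independent experiments.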